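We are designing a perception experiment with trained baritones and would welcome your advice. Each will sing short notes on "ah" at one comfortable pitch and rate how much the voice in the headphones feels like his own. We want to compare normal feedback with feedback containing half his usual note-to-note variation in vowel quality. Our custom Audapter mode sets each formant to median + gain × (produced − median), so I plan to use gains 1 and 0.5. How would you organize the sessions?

I would hold off on choosing 0.5. With spoken vowels, this mode leaves about half the mid-vowel deviation even at gain 0, where the equation says none should remain. The amount differs between people, and occasionally someone gets no reduction. Accurate magnification would be no reassurance, since the same mode delivers gain 2.5 correctly on average. Sung vowels and intermediate gains may behave differently, so let recordings of your singers determine the setting.

1. Collect baseline notes at the study pitch and calculate each singer's median F1 and F2.

2. Run a pilot at gain 0, with gain 1 as a control. Save the microphone signal and the signal sent to the headphones on every note.

3. Track both formants offline in both recordings over 40–60% of the vowel. Convert each to cents from that singer's baseline median, c = 1200 × log2(F / median).

4. Calculate D = sqrt(c1² + c2²) for each note and channel. For each singer and gain, calculate R = mean heard D / mean produced D. The control should give a value close to 1, and your target for the altered condition is 0.5.

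5. Choose the gain from the average R. If gain 0 already gives about 0.5, a setting near 0 is your best opening bet. If R is clearly below 0.5, increase the gain. If it is well above 0.5 even at gain 0, plan around the smaller reduction you can demonstrate.

6. Measure R again at the chosen setting, and keep recording both channels in the main sessions. Specify in advance that singers with R of 1 or more in the attenuated condition will be excluded.

7. Compare the ownership ratings and report R next to each gain. The ratio describes the audio and does not show what a singer notices. Similar ratings would mean only that this measured reduction had no detectable effect.

Book the gain 0 pilot first, and start the rating sessions once you have confirmed the ratio at your final setting.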